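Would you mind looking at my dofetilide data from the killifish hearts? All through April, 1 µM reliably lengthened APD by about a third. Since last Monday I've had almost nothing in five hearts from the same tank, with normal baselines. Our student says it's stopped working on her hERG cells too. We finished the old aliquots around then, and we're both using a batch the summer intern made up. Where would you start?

I'd start with the intern's batch. Two different preparations stopped responding at about the time you both switched to it, and your baselines are normal. Make a fresh stock yourself, ideally from an unopened vial, and compare the two on your student's hERG cells before using more fish. At 100 nM, good dofetilide should block most of the tail current within several minutes of repeated depolarising pulses. Apply the suspect batch first and the fresh one second on the same cell, because washout is very slow.

If only the fresh stock works, these are the likely explanations, in order:

1. The concentration is wrong. Check the intern's notes for a unit slip or a working dilution labelled as stock. The molecular weight is 441.6, so 10 mM is 4.42 mg per mL. Losing the effect at 1 µM suggests a large error, such as a thousandfold one.

2. The powder never dissolved. Dofetilide is poorly soluble in water or neutral saline, so ask which solvent was used and look for crystals in a thawed aliquot. Use dry DMSO and make sure the solution is completely clear.

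3. The wrong or a badly stored powder was used. Check the actual vial and lot against April's. If there's any doubt, order a new one.

If neither stock works, try 1 µM E-4031 on the cells. Block by E-4031 points to the dofetilide powder, particularly if both stocks came from one vial. If that fails too, check that drug is reaching the bath and that the current really is hERG. Should both stocks work, look at how the working solutions have been diluted.

Once you have a working stock, confirm it on one heart at 1 µM, with DMSO at or below 0.1%, and freeze dated single-use aliquots at −20 °C. Set the suspect batch aside and flag every experiment that used it, including those five hearts, since they can't count as negative results.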